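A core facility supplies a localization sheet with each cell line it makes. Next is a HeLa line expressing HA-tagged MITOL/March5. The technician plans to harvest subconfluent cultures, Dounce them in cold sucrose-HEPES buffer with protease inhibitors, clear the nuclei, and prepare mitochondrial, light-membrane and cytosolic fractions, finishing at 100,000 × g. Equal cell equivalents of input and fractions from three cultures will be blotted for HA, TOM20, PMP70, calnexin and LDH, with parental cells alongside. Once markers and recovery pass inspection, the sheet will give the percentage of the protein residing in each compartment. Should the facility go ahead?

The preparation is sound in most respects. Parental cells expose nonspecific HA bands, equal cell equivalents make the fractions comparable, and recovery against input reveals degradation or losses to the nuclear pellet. The sheet also assumes that the protein stays put between harvest and the last spin, so it is worth asking what tests that. Nothing here does. Several transmembrane segments would seem to be guarantee enough, but a small amount of experimental data on MITOL points to something its structure would not predict. The tagged protein can give a substantial cytosolic band even when microscopy places it on mitochondria. One unconfirmed explanation is that p97 keeps extracting it in the homogenate, which protease inhibitors would not prevent. Markers and recovery could both pass while the mitochondrial share was understated.

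The facility should hold the percentages until it has compared matched samples lysed quickly on ice with vehicle or with the p97 inhibitor NMS-873, starting at 10 µM in the buffer. If the inhibitor reduces the supernatant's share of total HA, release after lysis is likely. An unchanged share would not prove a real cytosolic pool, so the localization statement should rest on HA staining of intact cells, with the blot figures described only as recovery in enriched fractions.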